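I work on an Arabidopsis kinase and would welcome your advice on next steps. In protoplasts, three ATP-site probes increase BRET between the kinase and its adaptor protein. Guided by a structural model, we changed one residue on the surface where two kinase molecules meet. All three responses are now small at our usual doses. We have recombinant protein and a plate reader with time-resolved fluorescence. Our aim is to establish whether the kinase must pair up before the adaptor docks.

The usual next move is to mutate a second residue on that surface and see whether it agrees. Agreement would settle little, because both changes could disturb the ATP pocket through conformational coupling and leave less probe bound. Interface mutation can weaken inhibitor binding in BRAF. For your kinase it is untested, so spend your first effort there.

1. Label purified wild-type and mutant domains with a europium anti-tag antibody, and measure the Kd of a fluorescent ATP-site tracer for each. Compete the tracer off with all three probes, since a mutation can affect one compound and spare the next. Convert with Ki = IC50 / (1 + [tracer]/tracer Kd). The equation assumes little depletion, so use less protein if an IC50 approaches its concentration.

2. Build a kinase-kinase BRET pair for each version. Test in protoplasts whether the probes induce dimers anywhere in your working dose range.

3. For every probe, divide the mutant value by the wild-type value for Ki, dimerization EC50 and adaptor EC50. Inspect the signal heights before normalization as well. Raise the top dose where affinity has fallen, as a displaced curve can look flat.

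4. Judge each probe separately. Weaker binding makes a missing response ambiguous, and residual dimers make a remaining response ambiguous. With binding intact and dimers abolished, loss of docking supports a need for pairing, while continued docking argues against it. A cellular shift far beyond the Ki shift is only a hint until you show similar occupancy in protoplasts.

5. If you can obtain a mutation that strengthens pairing, see whether it raises adaptor BRET without any probe. Also ask whether dimerization and docking potencies track together, although three probes give a weak comparison. Neither check proves necessity.

Should no mutant clear both the binding and dimer controls, report that the need for pairing is undetermined.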